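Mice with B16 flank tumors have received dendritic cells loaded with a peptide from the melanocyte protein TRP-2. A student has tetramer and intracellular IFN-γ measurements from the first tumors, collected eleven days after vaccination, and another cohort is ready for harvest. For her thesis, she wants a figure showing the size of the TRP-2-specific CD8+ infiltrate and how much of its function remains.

**Question 1. Why would dividing IFN-γ producers by tetramer binders give a misleading figure?**

That division assumes the tetramer finds every cell able to respond. Recently primed T cells that recognize a self antigen may have too few receptors, or receptors of too little affinity, to stain once inside a tumor. Prolonged exposure to plentiful peptide can trigger them anyway, and even weak producers score positive. More cells can thus vanish from the tetramer gate than from the cytokine gate, making a damaged population look fully functional or even more than 100% functional.

**Question 2. How should she count the next cohort?**

She should draw blood, perfuse the mice, and collect tumors and spleens. Each sample is split, and one aliquot is stained unstimulated with tetramer. The other receives about 1 µg/mL peptide for five hours, with brefeldin A added after the first hour. Her gates must retain CD3-low and CD8-low cells, since responders lower both markers. After subtracting background, she plots the two frequencies side by side and calculates:

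Relative detection = tetramer-positive percentage / IFN-γ-positive percentage.

A value under one in tumor, with blood near one, points to tetramer undercounting in the tumor. Neither assay gives the true total. The supporting evidence is limited and there is no established correction factor, so she must estimate the gap herself. High-affinity receptors or prolonged exhaustion could reverse it.

**Question 3. How can she show whether the cells are impaired?**

She should titrate peptide in tenfold steps, confirm a plateau, and divide each response by that sample's top-dose response. Lower tumor values at intermediate doses indicate reduced functional avidity. Within IFN-γ-positive cells, she should compare IFN-γ intensity, TNF-α coproduction and CD107a exposure with both spleen and blood, as blood may be partly impaired. Digesting spleen like tumor checks for processing artifacts, while surface receptor staining on unstimulated cells helps separate low density from low affinity.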